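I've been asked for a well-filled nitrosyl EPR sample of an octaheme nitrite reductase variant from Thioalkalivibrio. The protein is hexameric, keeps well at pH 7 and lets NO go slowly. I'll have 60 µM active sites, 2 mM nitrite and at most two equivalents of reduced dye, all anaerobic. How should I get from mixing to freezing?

I'm trying to stockpile a complex that dissociates, while capping what regenerates it. Under those terms, repeated cycles burn through the reserve and leave many sites vacant.

NO release would spend my dye, so I suspect a weak signal and wasted protein. Pentaheme variants with this problem reach half occupancy or less. They can also take upwards of an hour to fill, probably because reduction relies on the proximal ligand slowly detaching. Mine may differ.

I'll oppose the dissociation by mass action, adding a large excess of NO donor after reduction. My first attempt will be 30 minutes with nitrite and dye, then 1.8 mM DEANO from anaerobic alkaline stock, then a capped incubation. A rehearsal with 10 µM sites in a 1 mm cuvette will tell me whether 60 minutes reaches the heme's plateau. If the leak matters, the finished tube should contain more spins than a twin frozen just before the donor.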